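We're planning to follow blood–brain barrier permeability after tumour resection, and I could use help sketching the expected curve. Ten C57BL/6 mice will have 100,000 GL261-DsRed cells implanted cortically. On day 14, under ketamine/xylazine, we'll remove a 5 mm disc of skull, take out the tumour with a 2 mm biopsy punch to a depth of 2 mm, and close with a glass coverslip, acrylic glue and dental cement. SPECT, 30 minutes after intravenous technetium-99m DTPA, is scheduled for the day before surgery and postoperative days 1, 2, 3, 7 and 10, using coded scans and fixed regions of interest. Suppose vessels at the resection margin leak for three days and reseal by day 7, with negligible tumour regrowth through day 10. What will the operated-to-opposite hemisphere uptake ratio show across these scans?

I start from the tracer: DTPA stays out of intact brain and enters wherever vessels leak. The preoperative scan therefore won't be a normal baseline, because a day-13 GL261 tumour already has leaky vessels.

Could the window itself create the postoperative signal? Drilling heat, curing cement and uncured glue can irritate the cortex, and healing dura and scalp take up DTPA. To change the curve, these would have to rival a wound 2 mm wide and deep, or stay strongly leaky after it reseals. With glue confined to the bone rim and regions drawn within brain, I expect a smaller, superficial contribution that mostly fades alongside the resection injury. It could add to the peak and leave a slight tail. Window-only mice would be needed to apportion that signal, but not to follow its course.

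I also wonder whether the materials distort the counts. A coverslip and thin cement absorb only a few percent at most of 140 keV photons, and once set they have little access to circulating tracer. Anaesthetic effects on circulation and renal clearance reach both hemispheres and largely cancel in the ratio.

I would sketch a ratio above 1 before surgery, clearly elevated on days 1, 2 and 3, then falling towards 1 by day 7 and staying there on day 10, perhaps with a small healing-related excess. The late values will probably lie below the preoperative point. Whether the early values exceed that point depends on how large and leaky the tumour was.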